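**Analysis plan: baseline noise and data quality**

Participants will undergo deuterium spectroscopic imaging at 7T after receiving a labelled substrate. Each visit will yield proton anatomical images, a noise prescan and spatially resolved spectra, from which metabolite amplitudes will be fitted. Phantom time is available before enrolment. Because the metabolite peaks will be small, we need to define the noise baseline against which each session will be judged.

The customary check compares lights on with lights off, but it cannot detect interference from lighting drivers that stay powered in both. Our baseline will therefore be recorded with the magnet room lighting isolated at its breaker, which may be in the technical room. Facilities staff will first confirm that safety systems remain available.

We will repeat phantom noise scans in all three states at fixed gain and bandwidth, dividing each standard deviation by the breaker-off value. No general benefit is established, so these ratios will decide: sessions will use breaker isolation unless ordinary switching proves equally quiet.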